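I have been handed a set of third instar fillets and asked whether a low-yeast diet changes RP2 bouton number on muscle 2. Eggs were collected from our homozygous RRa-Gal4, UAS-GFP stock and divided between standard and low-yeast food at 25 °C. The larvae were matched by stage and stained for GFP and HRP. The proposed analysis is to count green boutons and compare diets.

Should I expect to see RP2? It tends to drop out when an outcross leaves third instars with one driver-GFP chromosome, so that only aCC on muscle 1 is labeled. These eggs came directly from the homozygous stock, so both groups have two copies and that concern does not apply. I need no new crosses. Since labeling varies among labs, I will confirm GFP on muscles 2, 9 and 10 as I image. Then I will count RP2's boutons blind to diet and compare the groups as proposed.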